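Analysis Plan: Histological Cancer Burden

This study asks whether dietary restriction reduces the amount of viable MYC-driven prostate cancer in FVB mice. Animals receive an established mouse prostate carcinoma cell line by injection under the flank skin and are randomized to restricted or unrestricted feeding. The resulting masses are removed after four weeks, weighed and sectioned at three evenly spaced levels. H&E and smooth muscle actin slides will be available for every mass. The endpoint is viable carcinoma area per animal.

Carcinoma will be outlined on H&E in the standard way. Keratin 5 or p63 confirmation is needed within the prostates of MYC-transgenic mice, where cribriform precursors lose their muscle coat and can be mistaken for invasion. These masses grow from established carcinoma cells in the flank, which contains no prostate ducts and hence no in situ lesions to exclude. Basal stains will therefore not be ordered. A blinded reader will trace viable tumor, omit necrosis and average the three levels, and feeding groups will be compared using one value per mouse.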